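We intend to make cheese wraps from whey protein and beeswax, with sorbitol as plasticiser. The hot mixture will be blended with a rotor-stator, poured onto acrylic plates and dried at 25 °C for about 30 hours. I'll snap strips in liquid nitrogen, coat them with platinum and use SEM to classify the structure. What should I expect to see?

You would be assigning ingredients to places using a signal that mostly follows the contours of a break. Wherever that is done, rounded inclusions tend to stand out, while a flat boundary between similarly textured regions may vanish. Here the beeswax globules are the conspicuous objects, and any wax-rich skin formed during those 30 hours is what might disappear. So you may well see a compact matrix dotted with globules whether or not the wrap is layered, and be drawn to call it dispersed.

Slowly dried pea protein films with candelilla wax can give just that picture while carrying wax layers on both faces, probably because relief distinguishes the zones poorly. For whey and beeswax this is only a suspicion, but you can settle it.

Colour the beeswax with Sudan III before blending, and cast as planned. Keep some emulsion at 25 °C for at least 30 hours, taking a coloured cream as a warning. Inspect film sections at about 200× by differential interference contrast, against a wax-free control. Even if the cream rises, examine the plate side as carefully as the top. Finally, image several fields on each surface by SEM, and classify the wrap as dispersed only if neither the stain nor the surfaces show wax accumulating.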